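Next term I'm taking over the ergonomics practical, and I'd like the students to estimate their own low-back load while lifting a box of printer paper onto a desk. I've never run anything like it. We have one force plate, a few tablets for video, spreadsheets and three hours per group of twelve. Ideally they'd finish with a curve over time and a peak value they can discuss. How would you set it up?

I'd have them film a lift from the side and calculate the L5/S1 moment in a spreadsheet, using a two-dimensional static model at each frame. It gives a curve and a peak, and they can follow every step. Keep the force plate as a shared check.

Use four teams of three. Allow 30 minutes for introduction, 30 for filming, 75 for analysis and 30 for discussion, leaving 15 spare. A full box weighs about 12.5 kg, so remove reams to leave 5 to 7.5 kg, and let anyone with back trouble use a partner's data.

Fix each tablet at hip height, 3 to 4 m away and square to the lifter, with a metre rule in the plane of movement. Put stickers on the ear, shoulder, elbow, wrist, box centre and iliac crest, the last as a rough guide to L5/S1. Digitise about 20 frames per lift in Tracker or Kinovea, both free, if you have computers. Otherwise, read coordinates from tablet screenshots with a grid overlay.

Provide a ready-made spreadsheet that multiplies each weight by its horizontal distance from L5/S1 and sums the results. Take the head and trunk above that level as about 45% of body mass and both arms as 10%, and add the box only from lift-off to set-down. Expect peaks of roughly 100 to 200 Nm. Dividing by a 5 to 6 cm muscle moment arm and adding the weight component along the spine gives compression, typically 2 to 4 kN. They can discuss this against the NIOSH 3.4 kN criterion, which is a job design guide and not a personal injury threshold.

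Have each team compare near and far box positions, then lift slowly and briskly on the plate to see the acceleration their model ignores. Peaks near lift-off or set-down are also uncertain in size and timing, because the spreadsheet switches the box's weight instantly while real hands take and release it gradually. Evidence on how much this matters is mixed, so have them check the handover by starting one lift with only the box on the plate. If time is tight, analyse just five postures. Run it yourself beforehand and keep that video and its coordinates for any team whose recording fails.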